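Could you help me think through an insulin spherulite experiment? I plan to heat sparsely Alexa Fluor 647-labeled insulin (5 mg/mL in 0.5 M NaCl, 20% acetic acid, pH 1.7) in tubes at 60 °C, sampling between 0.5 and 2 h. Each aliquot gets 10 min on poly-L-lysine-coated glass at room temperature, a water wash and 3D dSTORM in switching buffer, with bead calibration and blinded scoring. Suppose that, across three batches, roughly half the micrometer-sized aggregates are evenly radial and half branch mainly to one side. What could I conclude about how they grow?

The first issue is whether mounting could create the one-sided shapes. Both forms meet the same coating, but its effects need not cancel, since a loose aggregate could bend more than a dense one. However, insulin and polylysine are both positive at pH 1.7, and 0.5 M salt screens their interaction within roughly half a nanometer. Ten minutes at room temperature also allows little growth compared with incubation at 60 °C. Washing removes the screening and raises the pH, which could pin or flatten outer branches, but is unlikely to move micrometers of cross-branched material to one side in half the population.

The calibration also differs from the sample. Beads on glass do not reproduce the aberrations within an aggregate in aqueous buffer, and localizations become scarcer with depth. This can distort heights or make a sphere look like a dome, even with blinded scoring. It should affect all directions in the coverslip plane similarly, however, so it would not explain sideways branching. An aggregate branching straight upward could look radial, making the proportions approximate.

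Finally, each aggregate is seen only once. A one-sided structure might remain so or later fill out. Comparing shape against size and sampling time would help, although continuing nucleation mixes ages within each aliquot.

The reasonable conclusion is that insulin spherulites grow both roughly isotropically and anisotropically under these conditions, with both shapes most likely formed in the tube. The even split describes the aggregates retained on glass. Establishing separate, persistent pathways or their growth rates would require following individual aggregates over time.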